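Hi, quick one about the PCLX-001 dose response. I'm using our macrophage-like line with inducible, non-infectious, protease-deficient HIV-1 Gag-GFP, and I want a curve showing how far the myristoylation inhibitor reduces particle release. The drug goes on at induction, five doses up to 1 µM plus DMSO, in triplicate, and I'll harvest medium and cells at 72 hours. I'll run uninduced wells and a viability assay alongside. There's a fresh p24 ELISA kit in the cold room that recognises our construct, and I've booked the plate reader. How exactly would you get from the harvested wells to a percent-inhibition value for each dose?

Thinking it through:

What does the ELISA count? It counts Gag antigen, whether or not it is in a particle. Could uncleaved Gag go unseen? That can happen with p24 kits, but yours recognises the construct, so I set it aside.

Could medium p24 fall without a release defect? Yes, if there are fewer cells or less Gag per cell. Measuring the lysate from the same well largely corrects that.

Could it stay high although budding has stopped? Yes, and this worries me more. Unmyristoylated Gag accumulates in the cytosol. Three days of inhibition may damage some cells and spill it. A little leakage could rival the small remaining particle signal, even with acceptable viability. Uninduced wells have no Gag to leak, so they cannot correct this. I would expect raw medium to risk understating inhibition, though I cannot say by how much.

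So I would measure pelleted particles. I would collect a recorded volume of medium, clear cells and debris at low speed, and filter at 0.45 µm. I would then spin it through 20% sucrose at about 100,000 g for 90 minutes, leaving soluble Gag behind. I would lyse the pellet and the washed cells in the same kit-compatible detergent, and dilute both into the standard curve's range.

Next I would subtract the matching uninduced background and convert each reading to total antigen per well, using dilutions and volumes. Release efficiency is pellet Gag divided by the sum of pellet and cell Gag. Percent inhibition is 100 × (1 − treated efficiency / mean DMSO efficiency). I would calculate this for each well, then plot the mean and spread against log dose.

Finally, I would show viability alongside and leave clearly toxic doses out of the fit. With five doses, I would quote an IC50 only if the remaining points bracket 50%.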